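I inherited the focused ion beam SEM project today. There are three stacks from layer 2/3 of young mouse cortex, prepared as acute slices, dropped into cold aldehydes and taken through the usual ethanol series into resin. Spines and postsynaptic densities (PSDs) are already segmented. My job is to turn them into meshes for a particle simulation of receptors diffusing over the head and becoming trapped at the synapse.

My first impulse is to export the meshes directly, but accurate voxels only describe what reached the resin. After this preparation, a head may retain little more than half its volume while its PSD stays the same size. My receptors would have too little membrane to search. Enlarging the whole mesh would make the trap about 50% too big.

So I need to edit the parts independently. I will start by expanding each head 1.22-fold along every axis, which gives 1.49 times the membrane and 1.81 times the volume. Then I will redraw each PSD at its original area. The head factor must stay off the necks.

Can I trust those numbers? They rest on limited two-dimensional evidence, and not every lab sees the effect. I will request a fresh batch, with each animal's tissue divided between our protocol and high-pressure freezing with freeze-substitution, and compare heads and PSDs separately. Meanwhile, I will simulate both the raw and edited meshes to learn whether capture times depend on the choice.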